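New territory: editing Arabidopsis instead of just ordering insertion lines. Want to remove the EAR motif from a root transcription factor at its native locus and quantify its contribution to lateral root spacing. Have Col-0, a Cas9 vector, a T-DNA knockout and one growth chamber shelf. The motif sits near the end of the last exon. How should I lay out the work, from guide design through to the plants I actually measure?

I'd make two kinds of allele, a small in-frame deletion of the motif and a truncation just before it, and measure Cas9-free homozygotes in T3. Allow nine to twelve months.

- Pick two guides flanking the motif with CRISPOR, plus one just upstream. Last-exon frameshifts usually escape nonsense-mediated decay, but translate each allele and favour early stops with little foreign sequence.
- Check your vector's Cas9 promoter, since egg-cell or RPS5A promoters give far better heritable editing than 35S. Floral dip Col-0 and screen 30 to 50 T1 plants by PCR and Sanger sequencing.
- In T2, select Cas9-free edited plants, ideally using a seed fluorescence marker. Keep two independent alleles and wild-type siblings, and backcross while you do the first measurements.
- Bulk all genotypes together, including the knockout, because seed history affects root growth. Check transcript levels, and protein if possible, since an unstable protein would mimic loss of motif function. Levels could also rise if the factor represses its own gene, perhaps masking part of the defect. If they clearly do, cross both the edit and Col-0 to your knockout and compare levels and spacing in the F1s.

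Grow seedlings vertically on half-strength MS with 1% agar, mixing genotypes on each plate and rotating positions. Scan at eight to ten days, using about 25 seedlings per genotype in each of three runs. Measure primary root length and distances between laterals blind, clear a subset to count unemerged primordia, and include plate and run in the analysis.

If no clean allele turns up, complement the knockout with native-promoter genomic constructs, comparing wild type with leucine-to-alanine EAR substitutions across several lines.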